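Sorting on an incomplete marker puts cells in the wrong tube and blurs the comparison.

After transfection with three or more plasmids, one marker does not vouch for the others. For unknown reasons, many marked cells lack part of the set, so the collected population understates what a fully expressing cell produces.

Early after cardiac infarction in mice, the error is in the negative tube. A reporter for the activation protein αSMA misses most fibroblasts containing it, probably through delay, so activated cells end up on both sides.

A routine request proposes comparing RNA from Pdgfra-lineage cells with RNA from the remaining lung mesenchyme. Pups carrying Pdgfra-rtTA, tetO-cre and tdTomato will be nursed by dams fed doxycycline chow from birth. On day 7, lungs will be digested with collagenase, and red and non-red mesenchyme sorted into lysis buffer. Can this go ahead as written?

The request equates a marker with membership, and any mismatch makes the groups look more alike. As with the heart, the negative tube is at risk. Uninduced Pdgfra cells would land there, and genes specific to the lineage could be overlooked.

Here the fix lies in dosing. Chow alone reportedly labels newborns inefficiently, probably because of poor transfer in milk, although the gap is unquantified. Amend the request as follows.

1. Weigh each pup on the day of birth.
2. Inject doxycycline intraperitoneally at 100 mg/kg, or 10 µL per gram of a 10 mg/mL solution in sterile saline.
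3. Keep the dam on 625 mg/kg chow from then until collection.
4. Before sequencing, stain the first litter for PDGFRα and confirm that few positive cells fall in the non-red gate.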